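A psychologist would naturally assume that someone who often picks the poorer of two options is exploring. Just after the payoffs reverse, though, the poorer option is usually the familiar one, and sheer habit produces the same choices. A tally that rises for two reasons can't tell you which one is responsible, however precisely you measure it.

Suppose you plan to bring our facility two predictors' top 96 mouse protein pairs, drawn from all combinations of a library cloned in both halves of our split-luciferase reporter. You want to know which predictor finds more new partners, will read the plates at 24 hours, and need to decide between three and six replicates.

Your confirmation rate is such a tally. Partner finding is the exploration you hope to measure, and nominating a protein with itself is the habit that also scores. In human two-hybrid maps, self-pairs are positive far more often than other pairs. We suspect the same in this assay, in which case a predictor favouring them could win with hardly any new partners. Six replicates would only confirm its homodimers more securely.

Before booking, count the self-pairs in both lists. Unlike habitual choices, they can be recognised on sight and set aside. Mask the diagonal and training pairs, then send us each model's new top 96, with positive and random reference pairs. Submit self-pairs as a separate set, including random ones to check whether they really are easier here. Buy extra replicates only once both lists are filled with pairs of different proteins, and report the two types separately.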